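# Screen more than one buffer and pH before rejecting a peptide-fused endolysin

A peptide-fused endolysin can show no killing of intact *Salmonella* over 12 hours in 20 mM Tris-HCl at pH 7.4, yet kill in HEPES at the same pH and reduce counts to undetectable levels in Tris at pH 8.0. Screening in one buffer can therefore make you discard an active candidate. Varying both buffer and pH reveals this activity.

1. Divide washed cells, at about a million CFU/mL, among 20 mM Tris-HCl and 20 mM HEPES, each at pH 7.4 and 8.0. If protein allows, add pH 9.0, which speeds killing, and distilled water.
2. Add the same enzyme dose throughout, such as 20 µM, keeping salt carryover low. Give each condition a control with an equal volume of enzyme-free storage buffer, a workable way to spot conditions that kill by themselves.
3. Incubate at 37°C and count survivors at 0, 3, 6 and 12 hours. A single one-hour reading can miss killing.
4. Calculate log reductions against matching controls, disregarding conditions where controls also die. Confirm killing in independent cultures.
5. Titrate in twofold steps, such as 2.5 to 40 µM in HEPES at pH 7.4 for 6 hours. The highest dose does not always kill best.

The cause is not established. Buffer identity may alter the protein's conformation or stability, while alkaline pH may make the outer membrane more attractive to the cationic peptide. Alternatively, buffer cations may weaken the peptide's membrane binding. The screen is useful either way.

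To check whether your usual buffer hides activity, compare it with the four main conditions at 6 hours, in triplicate with controls. If another condition consistently gives at least one log more killing, use the full screen. This shows that conditions matter, but not why. If yours kills about as well as the best, keep it. If nothing kills, finish the screen.

This effect is known for one fusion, ENDO-1252/KL9P, against one *S.* Enteritidis strain in suspension, and is not established elsewhere. Its unfused parent appears to prefer Tris to HEPES. The fusion also kills *S.* Heidelberg and *S.* Pullorum, but shows no significant killing of several other serovars, at 4°C or 15°C, or in saline, PBS, M9 or LB at pH 7.4.

One buffer is enough if the candidate already kills reproducibly there and you only need to know whether it is active. If your application fixes the medium, temperature and contact time, test under those conditions and reject failures for that use. Otherwise, run the screen. Drop candidates that stay negative, reporting the conditions tested. Keep those that kill in any condition, and test them next in the intended formulation.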